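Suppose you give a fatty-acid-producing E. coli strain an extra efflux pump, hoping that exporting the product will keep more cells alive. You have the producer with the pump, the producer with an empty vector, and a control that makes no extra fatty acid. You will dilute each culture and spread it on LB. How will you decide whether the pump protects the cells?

You might count tomorrow and call the fuller plate the winner. But tomorrow's count depends both on how many cells can form colonies and on how soon those colonies show. By the available accounts, some fatty acid producers take around five days to finish on plates moved to the bench after one warm night. The same host with another thioesterase takes two.

And speed doesn't tell you survival. A slow producer can yield many times more colonies per cell than a quick one, or it can do just as badly. We don't know whether your pump changes the timing, so you have to look.

Use agar without antibiotics and add one blank plate. Incubate overnight at 37°C and mark every colony. Then keep the plates from drying at room temperature, and count again on days two and five. If hardly anything is added in any strain, one night will do in future. Otherwise, carry on until the counts are flat.

Because the cultures may differ in density, divide final colony-forming units per mL by flow cytometry events per mL. Credit the pump with better survival only if that final fraction beats the empty vector's.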